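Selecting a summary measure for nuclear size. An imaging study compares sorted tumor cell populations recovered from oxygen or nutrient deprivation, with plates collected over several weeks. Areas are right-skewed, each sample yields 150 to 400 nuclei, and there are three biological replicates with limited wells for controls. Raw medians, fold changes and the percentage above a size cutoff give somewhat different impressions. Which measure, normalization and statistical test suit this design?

I would use each sample's median nuclear area, log-transform it and compare it with a never-exposed, passage-matched control from the same batch. Medians resist the skew, and matched controls absorb week-to-week changes in staining and imaging. Your 150 to 400 nuclei give a good median, but n is three.

Analyze the log medians by ANOVA with condition as a factor and biological replicate as a block, followed by Dunnett's comparisons against the control. With two conditions, this reduces to a paired t test. Report the back-transformed differences as fold changes with 95% confidence intervals, and plot all three replicates. Avoid testing pooled nuclei, which exaggerates significance, and rank tests, which have almost no power here.

With limited wells, prioritize one untreated reference per plate, or at least per staining batch, and keep seeding density and segmentation settings constant. If conditions are spread unevenly across plates, use a mixed model on log areas with batch and sample as random effects.

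If you sorted by ploidy, use untreated diploids as that reference, or failing that, untreated parental cells. Diploids sorted after severe hypoxia can develop enlarged nuclei over later passages in normal oxygen, so normalizing to them could hide the effect. Your line may not drift, so measure each fraction soon after sorting and at the passage of use.

The percentage above a cutoff is better if you expect a small population of giant nuclei, which a median misses. Fix the rule beforehand, such as the untreated reference's 95th percentile, and report it as a secondary measure. A rising percentage with a steady median suggests that only a subset has enlarged, which may explain your differing impressions.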